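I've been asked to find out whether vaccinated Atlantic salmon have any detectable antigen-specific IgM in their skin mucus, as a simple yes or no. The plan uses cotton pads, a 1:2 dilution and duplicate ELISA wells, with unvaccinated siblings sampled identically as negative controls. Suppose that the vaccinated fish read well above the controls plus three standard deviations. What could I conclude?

The obvious objection is nonspecific ELISA signal, but the identically sampled siblings already account for that.

What catches my eye is that the sample must soak into a solid and come out again. Fibres can keep part of a dissolved protein, presumably by binding it, leaving the liquid depleted. In salmon mucus, cotton lowers both specific IgM and complement C5, whereas wipes lose only C5 of the two, and gauze only IgM. To report concentrations or trust a negative, I would need an absorbent checked for my analyte against absorbent-free mucus.

But I'm interpreting a positive answer to a yes-or-no question. The cotton may well take some antibody, yet taking it away cannot create a specific signal. I could conclude that the antibody is present. I'll keep the pads, run the ELISA as planned, and report detection if the readings clear the threshold.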